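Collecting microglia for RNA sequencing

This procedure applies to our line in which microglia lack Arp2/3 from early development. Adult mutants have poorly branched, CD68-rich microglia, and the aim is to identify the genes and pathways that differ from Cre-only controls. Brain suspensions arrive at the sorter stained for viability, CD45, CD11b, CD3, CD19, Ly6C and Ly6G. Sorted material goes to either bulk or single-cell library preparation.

1. Select live, single CD45-positive cells without a CD11b prerequisite. Mutant microglia can lose much of their CD11b, and those cells can have the weakest homeostatic gene expression. A conventional sort would then understate the phenotype, and no analysis can recover discarded cells.
2. For single-cell libraries, collect this entire gate and assign identities afterward. This retains cells with little Itgam, the gene encoding CD11b.
3. For bulk libraries, remove CD3, CD19, Ly6C and Ly6G events and find the CD45-low band. Do not move the gate upward on account of the histology, since these reactive cells can stay in that band.
4. Examine all CD11b intensities, using a fluorescence-minus-one control to mark background. The split has support from only one model and needs confirming in ours.
5. Collect CD11b-high and CD11b-low populations separately if both appear. Log low/(low + high) for every mouse so that each expression profile can be related to its share of the cells.
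6. Do not discard an Apoe-high, Ms4a7-high population as contamination. Altered microglia can have this profile, although other macrophages also express Ms4a7 and establishing origin takes fate mapping.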